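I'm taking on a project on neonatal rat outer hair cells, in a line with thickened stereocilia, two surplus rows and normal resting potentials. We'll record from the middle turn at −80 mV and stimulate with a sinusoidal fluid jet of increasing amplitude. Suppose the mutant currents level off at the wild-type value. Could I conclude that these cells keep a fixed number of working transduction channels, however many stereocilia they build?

That would turn a limit on what I can evoke into a limit on what the cell possesses. The two can differ whenever a structure is awkward to drive and easy to break. Low force leaves part of it idle, high force disables it, and the best reading in between looks like a ceiling.

In immature mouse inner hair cells with extra rows, a stronger sinusoid can split the bundle before recruiting all the channels, probably because some rows are poorly stimulated. That rests on a single mutant, so I can't assume it for rat outer hair cells. Still, our bundles have the suspect shape. A larger true current could be pulled down to the wild-type level, and I'd be proposing a regulatory mechanism to explain a stimulus artefact.

Before interpreting a match, I need to try recruiting more current at a safe amplitude. I'll hold the sinusoid below the level at which pilot bundles come apart, and deliver it twice with an excitatory step in between. I'll begin with 100 ms at about a quarter of peak drive, edging the step up while watching the bundle. Pairs without a step will test for repetition effects, and a small final stimulus will check for lasting loss.

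The number to compare across genotypes is the second response divided by the first. If it exceeds one only in mutants, the apparent match probably concealed current, and the fixed-number idea loses its support. If it stays near one with flattened peaks in both, I can report similar, apparently saturated currents, though equal channel numbers would still need single-channel measurements.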